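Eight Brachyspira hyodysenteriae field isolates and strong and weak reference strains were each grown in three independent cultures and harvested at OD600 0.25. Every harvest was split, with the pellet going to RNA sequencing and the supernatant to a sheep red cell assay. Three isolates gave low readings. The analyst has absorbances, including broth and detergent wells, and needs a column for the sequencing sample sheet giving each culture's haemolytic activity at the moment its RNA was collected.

A supernatant reading reports the activity present when the culture was harvested. This becomes a limitation when an early reading is used to label a strain's overall capacity, because some isolates that are weak at OD600 0.25 match the strong reference at about 0.55. Capacity labels therefore need both harvests. Here, the requested quantity is activity at RNA collection, and the pellet and supernatant came from the same tube. The single harvest measures it directly, so the ordinary calculation applies.

1. Lysed erythrocytes release haemoglobin. Within the reader's linear range, absorbance is A = B + kf, where B is background, f is the fraction lysed by the sample, and k is the signal added by complete lysis.
2. Sterile broth contributes no bacterial activity. Its wells define f = 0, so their mean absorbance estimates B.
3. Detergent lyses all the cells. Its wells define f = 1, so their mean absorbance D gives k = D − B.
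4. Substitution gives percentage lysis as 100 × (A − B)/(D − B). Use controls from the same assay run.
5. Because f cannot exceed one, complete lysis hides differences between active samples. If readings saturate, assay dilutions of the saved supernatants and compare samples at a common dilution.
6. Wells from one supernatant repeat only the measurement. Average them and enter one value per culture beside its RNA sample.
7. For comparisons between isolates, treat the three independent cultures as the replicates. Compare each isolate with the strong reference, correct for multiple comparisons, and judge differences against the spread of the controls.

Head the column "percentage lysis at OD600 0.25" and keep the low values as measured. A denser harvest would describe a different moment from the one sequenced, so no further cultures are needed.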